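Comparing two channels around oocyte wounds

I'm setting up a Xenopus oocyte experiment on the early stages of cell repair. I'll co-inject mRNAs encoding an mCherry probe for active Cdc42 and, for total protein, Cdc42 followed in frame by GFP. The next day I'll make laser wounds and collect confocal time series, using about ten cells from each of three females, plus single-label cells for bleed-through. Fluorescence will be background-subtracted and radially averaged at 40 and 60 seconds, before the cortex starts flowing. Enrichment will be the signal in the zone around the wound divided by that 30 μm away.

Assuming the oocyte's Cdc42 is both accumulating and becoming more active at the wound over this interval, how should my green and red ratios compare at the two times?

Your two channels follow different molecules. The red probe can bind the oocyte's own active Cdc42, whereas green reports only the fusion, so the comparison requires that fusion to travel like native protein. Dividing by the signal 30 μm away cancels expression level and brightness, but it cannot cancel a difference in targeting.

GFP's bulk alone might alter localization modestly, but its position here is decisive. Cdc42 ends in a CAAX motif, which must be at the extreme C terminus to be geranylgeranylated and processed. Following Cdc42 in frame with GFP makes that motif internal. The fusion will therefore lack the lipid anchor it needs for normal membrane association and tight RhoGDI binding, and will be fluorescent but largely cytosolic. Its polybasic region or binding partners might give slight recruitment, but would not restore normal behaviour. Your single-label controls would not correct this.

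The wound also differs from the reference region optically, since displaced pigment and yolk can change how much cytoplasm you see. That could shift green somewhat without any recruitment, and soluble GFP would show by how much.

I expect the red ratio to be above 1 at 40 seconds and higher at 60, while green stays near 1 at both times, even though native Cdc42 is accumulating. This would look misleadingly like activation without accumulation, and red divided by green would overstate the rise in the active fraction. Rebuild the reporter with a free CAAX terminus, preferably with GFP in a tolerated internal surface loop, since N-terminal tags preserve prenylation but can impair regulation. Check its RhoGDI binding and wound recruitment at low expression. With a faithful reporter, both ratios should rise, with red rising more if the active fraction increases, although unbound probe makes that comparison only semiquantitative.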